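A haematologist would naturally expect neutrophils to register as neutrophils after gentle isolation. Yet handling makes them release myeloperoxidase, the enzyme by which some analysers recognise them, and the depleted cells get counted as monocytes.

Similarly, dormant clones of mutant neural stem cells in fly larvae lose their fluorescent label, possibly because transcription falls. They seem to regress, although an independent stain still finds them. In both cases, a cell changes state and sheds its identifying signal.

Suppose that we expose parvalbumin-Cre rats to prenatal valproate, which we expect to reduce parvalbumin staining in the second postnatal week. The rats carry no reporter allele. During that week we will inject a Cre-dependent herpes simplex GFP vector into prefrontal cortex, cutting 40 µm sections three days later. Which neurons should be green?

Here too, the treatment alters the signal that defines the population, so the most affected members may go unrecognised.

| Cell | Fading signal | Independent evidence |
|---|---|---|
| Neutrophil | Myeloperoxidase | Appearance on slides |
| Fly stem cell | Fluorescence | Stem cell stain |
| Rat neuron | Parvalbumin | Possibly Cre |

Dismissing green, parvalbumin-negative neurons as leak could therefore understate valproate's effect.

The analogies cannot tell us whether Cre remains. In neonatal mice, neurons that recently lost a marker's transcript and protein can retain Cre, for unknown reasons, and a prompt, fast virus can label them. In rats, suspect that green cells will include both parvalbumin-positive and newly negative neurons. To check, stain treated and control tissue for Cre and parvalbumin at the injection age. A larger marker-negative share of Cre-positive cells after treatment, with stable Cre counts, would indicate that affected neurons remain accessible.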